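Dear student,

Anyone counting tumour cells in blood would assume that a stain which finds a test cell line will find the others too. But directly labelled antibodies against the protein cytokeratin catch cells rich in it and miss most that have little. Validation on the easiest target conceals how much the harder ones need.

Now to your proposal.

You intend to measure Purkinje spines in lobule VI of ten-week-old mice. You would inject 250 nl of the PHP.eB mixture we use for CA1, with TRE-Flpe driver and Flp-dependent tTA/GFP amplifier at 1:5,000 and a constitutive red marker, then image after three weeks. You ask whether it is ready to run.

Your recipe also owes its reputation to a different target, and less responsive cells can fall below detection altogether. CA1 is your bright cell line, and Purkinje cells are the missed ones. Expect red cells with hardly any green, which you might blame on a bad amplifier stock. Brighter staining helps in blood, but cannot start feedback in a neuron that never switched on.

Purkinje cells need about 1:30, some 30–300 times more driver than hippocampus, probably because leaky Flpe triggers them less easily. Keep the amplifier concentrated, since activation drops nonlinearly with genome number. With equal titres, mix 3 µl amplifier, 1 µl tenfold-diluted driver and 1 µl twofold-diluted marker. Pilot this beside 1:10 and 1:100, changing only the driver, before committing your cohort.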